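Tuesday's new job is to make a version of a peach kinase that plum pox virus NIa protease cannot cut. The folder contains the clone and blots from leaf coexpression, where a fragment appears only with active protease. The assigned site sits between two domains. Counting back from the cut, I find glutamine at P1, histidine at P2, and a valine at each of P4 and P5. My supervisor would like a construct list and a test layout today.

My instinct is to swap the glutamine for alanine, but what would the protease see afterward? I need to write out that mutant from P8 to P3′ and try cuts one or two residues to either side. Valine at P4 with alanine, serine, glycine or threonine at P1′ counts as a warning, even without glutamine.

The first upstream register fits. The spare valine moves into P4, histidine becomes P1, and my own alanine provides P1′. I could be building a replacement site whose products would look just like the originals on a gel.

So my lead construct gets alanine at both P2 and P1, followed by another scan. I will run it beside wild type and the single mutant, each with active and inactive protease. Both ends need tags in case one fragment is unstable. I am looking for fragments to disappear, since a stronger full-length band could simply mean slower cutting.

I should not promise success. The shifted cut is an inference from one protein, and the double substitution is only known to stop the turnip mosaic enzyme. My blot must settle it for plum pox.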